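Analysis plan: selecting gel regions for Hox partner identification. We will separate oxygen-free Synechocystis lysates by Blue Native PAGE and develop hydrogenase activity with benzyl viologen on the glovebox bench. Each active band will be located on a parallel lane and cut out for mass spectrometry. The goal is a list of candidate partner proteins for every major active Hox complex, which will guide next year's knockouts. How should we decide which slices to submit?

Slices will be chosen from gels stained under 100% H2. A prominent Hox complex near 210 kDa stains under pure hydrogen but goes unseen with benzyl viologen in 3.6% H2, a typical glovebox atmosphere, probably because hydrogen is too scarce. A map made on the bench could therefore leave that complex, and its candidate partners, out of the knockout list.

1. Keep lysates anoxic and run the gel anoxically with 1 mM DTT. Load replicate lanes equally, include a hox deletion control, and reserve lanes for cutting.
2. In sealed vessels flushed with 100% H2 at a safely vented station, develop one strip with 1 mM methyl viologen and another with 1 mM benzyl viologen. The latter also shows several faint bands.
3. Develop a third strip with 1 mM benzyl viologen in glovebox gas for the same time, to establish whether the atmosphere matters for our lysate.

We will submit every region that stains under pure hydrogen with either dye and is blank in the deletion control.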